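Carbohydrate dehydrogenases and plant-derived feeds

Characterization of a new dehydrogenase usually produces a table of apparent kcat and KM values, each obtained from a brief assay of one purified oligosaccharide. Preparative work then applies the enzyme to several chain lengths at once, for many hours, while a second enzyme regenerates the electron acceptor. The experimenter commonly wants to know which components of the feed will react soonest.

The customary calculation makes each rate proportional to kcat/KM times concentration, but it assumes that constants from brief, separate assays carry over to a prolonged, shared reaction. They can understate the preference for longer chains, even when separate time courses agree. The cause is unresolved, and the evidence covers only one enzyme and chains of two to four residues.

Preference should therefore be measured in the mixture itself. Prepare triplicate reactions of the sugars singly and in equimolar combination, using the preparative acceptor system and equal enzyme per reducing end. Withdraw several samples while substantial substrate remains, because completion erases the differences. Determine every sugar and its acid by hydrophilic interaction chromatography with individual calibrations. Their sum must stay constant at each length, or hydrolysis may be masquerading as selectivity.

For two sugars with fractional conversions fA and fB, selectivity is ln(1 − fA)/ln(1 − fB). Compare this with the kcat/KM ratio, considering the error in each. Where they disagree, use the mixture value to describe the process. A value that changes over time calls for tests with added products.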